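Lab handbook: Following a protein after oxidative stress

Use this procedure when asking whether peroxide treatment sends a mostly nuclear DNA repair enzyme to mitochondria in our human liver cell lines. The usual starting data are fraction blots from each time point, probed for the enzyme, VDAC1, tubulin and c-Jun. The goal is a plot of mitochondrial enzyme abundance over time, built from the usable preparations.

1. Decide which preparations are usable by probing for histone H3. Stray nuclei can mimic enzyme recruitment, and H3 reveals their chromatin. Neither c-Jun nor Jun-D can do this job, because both also inhabit mitochondria in some lines, HepG2 included.
2. Fractionate every time point identically to keep them comparable. Spin at about 720 × g for 7 minutes, draw off the upper 70% to avoid nuclei, and pellet it at 10,000 × g for 12 minutes.
3. Match loads at 15–20 µg. Retain the dye front and prefer 0.2 µm membrane, since histones are small.
4. Require strong nuclear H3 to show that detection worked.
5. Plot samples with VDAC1 enrichment, minimal tubulin and at most trace H3 on long exposure. Excluding them for Jun bands would discard valid time points.
6. Respin clearly H3-positive samples slowly, or remake them more gently, because their enzyme signal may be nuclear.
7. Confirm localization independently, for example by immunogold counts against a secondary-only control, because other organelles also pellet here.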